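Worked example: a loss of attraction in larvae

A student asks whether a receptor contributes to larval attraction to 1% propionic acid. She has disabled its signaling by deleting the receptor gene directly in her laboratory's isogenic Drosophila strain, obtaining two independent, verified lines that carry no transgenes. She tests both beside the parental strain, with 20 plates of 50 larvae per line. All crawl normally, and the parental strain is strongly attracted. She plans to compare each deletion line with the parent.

Her comparison is the right one. Extra care over controls and dose is needed when neurons are silenced with UAS-TNT, because the active strain can apparently reduce attraction without a driver, even after backcrossing. In such experiments one chooses a dose at which driverless active-TNT larvae respond normally, and compares silenced larvae with them as well as with the inactive-TNT control. These larvae, however, carry no transgenes. There is no TNT insertion to leak or disturb nearby genes, and the parent supplies the matching background. She has no reason to add TNT crosses or move away from 1%.

For each plate, she calculates (O − S)/(O + S), where O and S are the counts in the odor and solvent zones. Treating plates as replicates, she fits a one-way ANOVA and uses Dunnett's test to compare each deletion with the parent, reporting differences and confidence intervals.

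A similar reduction in both independent lines would support a contribution from the receptor. That conclusion would apply to 1% propionic acid, since other concentrations may recruit other pathways.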